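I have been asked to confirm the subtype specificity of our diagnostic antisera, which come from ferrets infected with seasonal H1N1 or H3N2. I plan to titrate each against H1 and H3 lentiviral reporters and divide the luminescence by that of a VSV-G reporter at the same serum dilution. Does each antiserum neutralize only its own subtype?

A ratio reflects neutralization only if serum leaves its denominator alone. Post-infection ferret sera reportedly suppress VSV-G lentivirus but spare RdPro-enveloped particles, so my planned division could conceal cross-reactivity.

I'll try RdPro, verifying it with three antisera prepared as usual. I'll titrate them in duplicate from my highest assay concentration, alongside no-serum wells. If infectivity falls, I'll test VSV-G, and if both fall, I'll check cell viability and divide by neither. Only a reporter with a flat curve will serve as the reference for my specificity calls.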